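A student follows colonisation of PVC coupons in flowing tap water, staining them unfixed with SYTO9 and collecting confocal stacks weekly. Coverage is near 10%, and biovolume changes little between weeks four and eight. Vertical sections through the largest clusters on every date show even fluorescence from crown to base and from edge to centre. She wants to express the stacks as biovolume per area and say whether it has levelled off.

A hasty voxel count would mistake growth for a plateau if clusters stained only outside, as can happen even in sparse films. Here, the largest clusters are bright throughout on every date, so the ordinary calculation holds.

Dye binds nucleic acids, and each voxel containing stained material registers as foreground. With interiors included, N foreground voxels of volume v represent a volume Nv. Dividing by imaged area A gives biovolume per area, B = Nv/A. She should calculate B for each week and report that biovolume has levelled off.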